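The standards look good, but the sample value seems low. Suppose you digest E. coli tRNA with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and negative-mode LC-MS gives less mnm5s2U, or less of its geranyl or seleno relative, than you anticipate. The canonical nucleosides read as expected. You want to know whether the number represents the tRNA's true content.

The usual response is to recalibrate and spike in free nucleoside, but neither can reveal losses during cleavage from RNA. A few percent of these targets remains as dinucleotide after extensive digestion, and an unknown share appears as an unidentified product that likely forms during digestion.

Inspect a complete full-scan chromatogram at the free ion's m/z plus 306.025 and plus 154 (±0.2). Confirm hits using isotope patterns, modified-base fragments and an enzyme-only blank. Look for the +154 ion even when the dinucleotide is small.

Ordinary calibration stands if both are negligible. Otherwise, reporting detection only is workable. For a total, first try dividing each form's area by its own response factor and summing. Your standard calibrates only the free form, so a sum assuming equal responses is semiquantitative. See whether it holds steady as enzyme dose and time change, and measure recovery from a known amount of modified oligonucleotide. Poor recovery calls for validating another digestion.

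Meanwhile, keep monitoring all three forms, use no fixed correction, and label the free amount a lower bound.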